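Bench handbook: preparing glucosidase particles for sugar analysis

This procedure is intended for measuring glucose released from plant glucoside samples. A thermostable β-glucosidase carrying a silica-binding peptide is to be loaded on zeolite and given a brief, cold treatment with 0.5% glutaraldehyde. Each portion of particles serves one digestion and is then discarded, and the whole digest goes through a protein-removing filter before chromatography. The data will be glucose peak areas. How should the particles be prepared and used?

Most people would reach for the mild 0.5% treatment and a few buffer washes, and that is right for this job.

The dose becomes a problem when the enzyme has to stay on its support. After a short, cold treatment at 0.5%, about half can still be removed by betaine, which releases the peptide. Such work calls for 10% glutaraldehyde and a betaine challenge. Here, each portion is used once and protein is filtered out afterwards. Any enzyme that comes loose is still active, so it simply continues the digestion.

1. Bind about 20 µg of enzyme to 5 mg of zeolite for each portion. The peptide provides the attachment.
2. Wash with 50 mM phosphate at pH 6. This clears unbound protein, while the peptide holds through the wash without help.
3. Resuspend in 100 µL of 0.5% (v/v) glutaraldehyde, made from 2 µL of 25% stock and 98 µL of buffer. Work in the fume hood, because the reagent is an irritant and sensitizer.
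4. Rotate for 1.5 hours at 4 °C, so that the particles stay evenly exposed.
5. Wash three times with 500 µL of buffer to keep leftover reagent out of the samples.
6. Add the sample and digest for the time set for that substrate. Run a known glucoside standard to show that digestion is complete, and a sample without enzyme to measure glucose already present.
7. Spin down the particles and filter the liquid. The filter removes dissolved enzyme along with other protein, which protects the column.
8. Convert peak areas to concentrations with glucose standards, and subtract the value for the sample without enzyme.
9. Discard the used particles, and make the next portion at the same 0.5% dose.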